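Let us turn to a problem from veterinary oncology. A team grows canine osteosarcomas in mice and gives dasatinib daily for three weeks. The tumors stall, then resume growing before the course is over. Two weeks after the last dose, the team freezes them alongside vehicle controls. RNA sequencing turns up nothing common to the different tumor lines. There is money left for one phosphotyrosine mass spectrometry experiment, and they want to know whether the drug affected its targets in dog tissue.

Profile the tumors already in the freezer. For every site, take log2 of treated intensity over that line's vehicle mean, and expect negative values for Src family kinases, their substrates and targets such as DDR1. You might think a drug cleared within hours leaves nothing to find. Yet weeks of dasatinib can depress phosphorylation for another one to three weeks, even with regrowth and no shared RNA response. Clearance does not establish recovery. The evidence is thin and comes from human breast xenografts, so confirm the direction in each canine line.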